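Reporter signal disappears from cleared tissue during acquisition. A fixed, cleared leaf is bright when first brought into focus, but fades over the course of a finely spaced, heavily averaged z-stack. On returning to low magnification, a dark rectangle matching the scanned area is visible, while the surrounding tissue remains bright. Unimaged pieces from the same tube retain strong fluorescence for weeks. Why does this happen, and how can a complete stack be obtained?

This is photobleaching. The dark rectangle marks where the laser scanned, and the bright stored pieces show that fixation and clearing are fine. Each confocal scan illuminates tissue above and below the focal plane, so later slices are bleached before they are recorded. The loss is essentially permanent, so start on a fresh area.

Cut the total light dose. Reduce averaging to one or two, keep pixel dwell near 1 microsecond, and space slices at about half the optical section thickness, or 1 to 2 micrometres for identifying cells. Going from eightfold averaging at 0.3 micrometres to twofold at 1.2 cuts exposure sixteenfold. Start at around 0.5 to 2% laser power, use the most sensitive detector with a wide emission window, and open the pinhole to 1.5 Airy units if resolution allows. Avoid unnecessary zoom, which concentrates the dose.

Focus using transmitted light, adjust settings on a neighbouring area, and record the reporter before any 405 nm channel. Afterwards, reimage the first plane. If it retains about 90% of its intensity, the settings are good, and any remaining dimming with depth is mainly optical, which a glycerol or silicone objective should reduce.

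If bleaching persists, take several fast, dim stacks and sum them, which spreads the fading evenly across depth, or use a spinning disc or light sheet microscope.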